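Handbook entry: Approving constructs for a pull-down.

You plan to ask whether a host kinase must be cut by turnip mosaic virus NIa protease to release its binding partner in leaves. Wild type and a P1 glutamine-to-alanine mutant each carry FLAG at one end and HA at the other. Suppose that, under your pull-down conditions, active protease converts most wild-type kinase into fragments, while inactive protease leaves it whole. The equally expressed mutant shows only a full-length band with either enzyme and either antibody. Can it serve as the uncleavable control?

Yes, it can. A lone P1 alanine is inadequate when active protease still releases fragments of about wild-type size, as happens with Arabidopsis EML2 in leaves. Your mutant gives no fragments under conditions that cut wild type well, so the ordinary design is sound.

1. File the two antibody images together. They cover both ends of the kinase, which guards against overlooking cleavage when one piece accumulates poorly.
2. Record the wild-type lanes with them. These establish that the enzyme works in your system and that the products depend on its activity.
3. Leave the recognition site as it is, even if it has a valine at P5. The cleavage result decides the matter, and changing P2 would alter the kinase further without solving any problem.
4. Use the same vectors, infiltration ratios and harvest time for the pull-down, because those are the conditions under which the control passed.
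5. Enter the single mutant in the construct register as your uncleavable control, and go ahead with comparing partner recovery.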